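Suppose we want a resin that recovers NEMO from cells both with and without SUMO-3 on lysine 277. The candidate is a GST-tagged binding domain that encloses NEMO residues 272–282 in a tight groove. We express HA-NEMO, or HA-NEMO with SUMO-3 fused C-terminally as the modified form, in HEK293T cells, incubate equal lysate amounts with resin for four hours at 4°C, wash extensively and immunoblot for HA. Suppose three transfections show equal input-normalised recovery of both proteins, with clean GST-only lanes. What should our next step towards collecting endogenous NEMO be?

A domain that encloses residues 272–282 in a tight groove needs that stretch of NEMO to be accessible. Native SUMOylation joins the C-terminus of SUMO-3 to the lysine 277 side chain through an isopeptide bond, placing a protein of roughly 11 kDa in the middle of the binding site. The fusion instead puts SUMO-3 at the end of NEMO, about 140 residues away, and leaves lysine 277 free.

Both test proteins therefore offer the resin the same unmodified site. Their equal recovery, with clean GST lanes, shows reproducible binding that tolerates a distant SUMO. It says nothing about SUMO on lysine 277, which will very probably block entry into the groove. Used on endogenous NEMO, this resin would be expected to collect the unmodified protein and leave the conjugate in the flow-through.

The next step is to test a real lysine 277 conjugate before scaling up. Prepare SUMO-3-modified NEMO enzymatically, using K277R to confirm which band depends on that site, and include N-ethylmaleimide whenever lysate is present to inhibit SUMO proteases. Compare the modified and unmodified bands across input, flow-through and eluate. Treating a parallel sample with SENP protease, without the inhibitor, should restore binding if SUMO is the obstruction.

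Meanwhile, obtain an antibody or binding domain that recognises a region well away from lysine 277, and check it against the same conjugate. That is the more likely route to collecting both forms.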